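Skimming the tissue stains, I'd have called the protein functional. With two residues changed to prevent cleavage, it sits in the right place, at the right level, with its partners. Yet mice carrying it resemble knockouts, possibly from structural damage, possibly because they need some cleavage.

My reading on cullins, the scaffolds of protein-disposal machinery, has the same catch. A variant can assemble and be switched on normally but fail to clear its target, probably partly through poor capture. Both times, being present and put together gets credited as working.

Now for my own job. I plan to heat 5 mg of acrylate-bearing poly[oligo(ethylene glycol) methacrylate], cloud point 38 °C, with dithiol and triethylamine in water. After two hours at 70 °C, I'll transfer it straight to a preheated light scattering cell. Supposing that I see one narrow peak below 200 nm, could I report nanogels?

That peak would be my normal-looking stain. It would show chains put together, with no word on whether thiols had joined them. I could claim thermal aggregation and nothing more. In fact this route gives particles about as small as true nanogels that dissolve on cooling, probably because the reagents are largely left outside.

To earn the name, I should dissolve my 5 mg in 10 mL of THF, along with one thiol per acrylate and catalytic triethylamine. I'll drip that straight away into 30 mL of hard-stirred deionized water at 70 °C, and leave it two hours, vented in the hood. I'll write "nanogels" if they swell below the cloud point, keep scattering above background, and shrink on reheating.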